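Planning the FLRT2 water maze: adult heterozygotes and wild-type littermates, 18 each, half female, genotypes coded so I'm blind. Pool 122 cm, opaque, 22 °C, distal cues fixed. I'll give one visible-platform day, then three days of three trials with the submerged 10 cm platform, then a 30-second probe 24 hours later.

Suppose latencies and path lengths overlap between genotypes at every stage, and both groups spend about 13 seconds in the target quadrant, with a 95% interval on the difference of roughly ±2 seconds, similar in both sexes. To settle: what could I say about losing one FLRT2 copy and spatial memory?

A null comparison is informative only if the mice learned. Nine hidden-platform trials is brief training, so both groups might have stayed near chance, leaving no memory for a mutation to impair. However, chance in a 30-second probe is 7.5 seconds, and 13 seconds is about 43% of the trial. That is a clear preference, with room to detect a fall, and such brief training is unlikely to hide a deficit through overtraining.

Because FLRT2 contributes to neural development, altered vision or swimming could also distort the comparison. To conceal a memory deficit, such a change would have to favour the heterozygotes and offset that deficit almost exactly. Overlapping latencies and path lengths, including with the visible platform, make this implausible.

The result would support saying that losing one FLRT2 copy caused no detectable impairment of spatial learning or 24-hour spatial memory in adult mice under this protocol, with no sign of a sex difference. The interval argues against a deficit larger than about 2 seconds, roughly a third of the 5.5-second preference above chance. Smaller effects remain possible, and longer retention, reversal learning and working memory were not tested.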